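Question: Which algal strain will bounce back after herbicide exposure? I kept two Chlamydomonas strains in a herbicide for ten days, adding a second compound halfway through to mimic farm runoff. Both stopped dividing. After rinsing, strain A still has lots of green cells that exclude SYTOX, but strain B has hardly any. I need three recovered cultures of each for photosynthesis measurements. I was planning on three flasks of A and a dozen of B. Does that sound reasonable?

Best answer: Measure the fraction of flasks that regrow for each strain before dividing up your glassware. Excluding SYTOX shows that a membrane is intact, and green colour shows that pigment remains. Arrested cells can have both and still be unable to divide, however long you wait. On the other hand, a few capable cells that your count barely detects can turn a whole flask green. B could prove the more dependable strain.

Here is how to find out.

1. Run a pilot with separately treated flasks for each strain, concentration and timing. Include herbicide-only controls. If you also plan to add both compounds at once, test that separately, even if the staining looks the same.
2. Rinse thoroughly and record intact cells per millilitre. Percentages of each strain's control can hide very different baseline survival.
3. Choose a deadline, such as day 21, and check weekly for rising cell numbers. Confirm that the controls recover and that positives keep growing when subcultured.
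4. Calculate p = flasks regrown ÷ flasks started, with an exact binomial interval. Compare the strains on this figure.
5. Increase n until P[Binomial(n, p) ≥ 3] meets your target. In a spreadsheet, that probability is 1 - BINOM.DIST(2, n, p, TRUE). If p were 0.3, ten flasks would give you only about a 62% chance, and you would need nineteen for 95%. Even at p = 0.9, three flasks would all recover only about 73% of the time.
6. Try the lower end of your interval as well, since a small pilot leaves p uncertain.
7. Keep the blank flasks for a few more weeks, and report "no regrowth by day 21" without calling them sterile.

I cannot give you a trustworthy default rate for algae. The gap between staining and recovery depends on the organism and compound, and your pilot will show whether there is one here.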